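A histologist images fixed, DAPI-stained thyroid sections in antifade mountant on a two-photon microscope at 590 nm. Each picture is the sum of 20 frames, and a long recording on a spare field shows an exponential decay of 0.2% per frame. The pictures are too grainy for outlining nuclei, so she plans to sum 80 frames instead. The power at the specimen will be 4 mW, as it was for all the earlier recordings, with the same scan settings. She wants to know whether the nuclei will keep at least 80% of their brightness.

The measured decay can simply be extended to the longer acquisition. For exponential fading at a rate k per frame, N frames remove a fraction 1 − exp(−kN) of the signal. With k = 0.002, the present 20 frames cost about 4%, and 80 frames will cost about 15%. The nuclei keep about 85% of their brightness, which meets her requirement. She collects nearly four times as many photons, so the signal-to-noise ratio almost doubles if photon noise dominates.

More care is needed when an image is improved or hastened by changing the laser power. A power ratio r multiplies the bleaching rate by r^b, and b cannot safely be borrowed from another dye. The often assumed value of 3, for example, can greatly overstate the extra fading of fixed DAPI near 590 nm.

Here, however, both acquisitions use 4 mW. The ratio is 1, and the rate per frame is unchanged whatever the exponent may be. A power series would add nothing to this decision, and she can go ahead with 80 frames.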